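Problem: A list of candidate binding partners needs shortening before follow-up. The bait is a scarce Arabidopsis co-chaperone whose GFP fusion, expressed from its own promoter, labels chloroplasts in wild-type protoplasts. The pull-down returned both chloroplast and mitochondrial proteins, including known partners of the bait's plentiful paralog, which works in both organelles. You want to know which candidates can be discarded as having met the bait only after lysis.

Image the same native-promoter fusion in paralog-knockout and wild-type protoplasts, at matched settings with a mitochondrial marker, before discarding anything. An abundant, redundant paralog can leave one pool of a scarce protein undetectable even at high laser power, so your filter could remove real partners. As a second test, express the fusion from a strong promoter in wild type. Keep the mitochondrial candidates if both tests label mitochondria. Overexpression signal alone could be mistargeting. Evidence for this effect comes from one paralog pair, so also look for the bait in wild-type mitochondrial proteomics.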